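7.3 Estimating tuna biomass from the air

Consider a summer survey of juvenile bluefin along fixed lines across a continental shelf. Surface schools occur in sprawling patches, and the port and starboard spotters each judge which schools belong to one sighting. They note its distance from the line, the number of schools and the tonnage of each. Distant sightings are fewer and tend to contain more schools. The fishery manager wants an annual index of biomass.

First plot total schools and total tonnage in equal-width distance bands. Spotters may split nearby patches and lump remote ones, imitating lost detections while leaving these totals unchanged. A detection function, even with a size covariate, then adds fish already counted: a spurious probability of 0.8 inflates biomass by 25%.

If totals are flat out to distance w, use the strip index D = ΣB/(2wL), where ΣB is tonnage within the strip and L is distance searched. Bootstrap transects to check that noise is not hiding a decline. If totals fall, narrow the strip or model detection of individual schools.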